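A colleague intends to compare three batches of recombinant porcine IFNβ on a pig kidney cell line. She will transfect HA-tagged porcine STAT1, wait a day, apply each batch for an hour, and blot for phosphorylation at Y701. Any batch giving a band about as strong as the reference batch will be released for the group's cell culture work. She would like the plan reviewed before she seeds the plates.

A phospho-Y701 band from transfected STAT1 can include signal that owes nothing to the interferon added. Overexpression alone can produce it, even in cells without IFNAR1. If that happened here, a weak batch could look as good as the reference.

It may well not happen. The effect is known only from unquantified blots in one mouse fibroblast system, whereas STAT1-GFP responds properly in human U3A and Huh-7 replicon cells. With that difference unexplained, neither her cell line nor her tag tells us what to expect.

The most useful change is to omit transfection. She should treat ordinary cells with each batch, include an untreated well, and blot endogenous phospho-Y701 and total STAT1 with antibodies that recognize the pig protein. The total blot matters because less STAT1 also means less phospho signal.

If she needs the tagged protein, she should qualify it first:

1. Prepare untransfected, control-plasmid and HA-STAT1 cultures.
2. Give half of each set reference IFNβ for one hour, and leave the rest untreated.
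3. Prepare the same six samples in IFNAR1-knockout cells.
4. Probe all twelve for phospho-Y701 and total STAT1.
5. Inspect the untreated knockout lanes. A band with HA-STAT1 but none with control plasmid shows background that does not need the receptor. Identifying it does not get rid of it.
6. Inspect the transfected parental cells. A faint resting signal that rises clearly with IFNβ means the construct is usable.
7. If the resting band is strong and barely rises, bring expression toward the native level with less plasmid or a weak stable or inducible system. There is no assurance this will work, so she must repeat the panel.

She can release batches using the construct if it passes. Otherwise, release should rest on the endogenous STAT1 response.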